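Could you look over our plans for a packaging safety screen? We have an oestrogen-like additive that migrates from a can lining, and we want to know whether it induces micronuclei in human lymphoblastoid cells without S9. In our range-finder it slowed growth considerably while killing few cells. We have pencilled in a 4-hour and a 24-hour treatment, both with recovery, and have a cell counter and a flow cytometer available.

A micronucleus appears only when a cell divides, so a low count from slowed cultures can mislead. Oestradiol can be missed after a day's treatment, even at toxic concentrations with recovery, and still be detected after two days. Possibly the cells must enter mitosis while exposed. Recovery would not achieve that, so your most important change is to add a 48-hour treatment.

Seed at 100,000 cells/mL and dose the following day. Start three sets together, each with its own controls, and wash them at 4, 23 and 48 hours. Only then add cytochalasin B at 4.5 µg/mL. Harvest 23 hours later, at 27, 46 and 71 hours respectively. The 4-hour set stays because some chemicals show up best after a concentrated pulse. Dilute as necessary to stay under a million cells/mL, and log each dilution.

Count sister cultures that receive no cytochalasin B. Their doublings are log2(final count/initial count), after correcting for dilution. Divide treated doublings by control doublings and multiply by 100, then choose a top concentration giving about 50%. Do this separately for each set, since longer contact can lower the usable concentration more than tenfold.

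Aim for three independent runs. Call the additive positive if micronuclei rise significantly with concentration and exceed your historical control limits at acceptable toxicity. This holds even if only the 48-hour set responds, provided you state the duration. A negative without S9 needs three valid, negative schedules. If counts are flat, use your cytometer to examine cell cycle distribution in samples fixed at washout. Strong arrest casts doubt on the timing without proving genotoxicity.

This advice comes from limited work on oestradiol, and your three sets will show whether it matters for the additive. Explain in any submission why you exceeded the standard 1.5–2 cell cycles. Should a shorter treatment prove clearly positive, you can drop the longest.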